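An analyst studying phytoplankton would naturally assume that selenium extracted from rinsed cells came from inside them. Yet saline leaves selenite on their surfaces, inflating the internal pool. Washing with phosphate lowers it, probably by competing for surface sites.

Counts of bacteriophage taken up by mammalian cells suffer similarly. Phage attached to a surface sugar can survive an acid rinse and be scored as internal, unless soluble sugar is used to displace them. In both cases, surviving a wash is mistaken for proof of location.

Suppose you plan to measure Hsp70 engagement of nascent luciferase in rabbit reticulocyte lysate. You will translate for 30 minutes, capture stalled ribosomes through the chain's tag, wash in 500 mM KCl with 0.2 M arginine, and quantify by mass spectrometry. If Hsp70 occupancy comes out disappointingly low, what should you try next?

Here too, everything left after washing is assigned to one site, so material held elsewhere would raise the count.

| Case | Intended target | Also counted |
|---|---|---|
| Phytoplankton | Internal selenium | Surface selenite |
| Phage | Internalized particles | Attached particles |
| Ribosomes | Hsp70 on the chain | Hsp70 on the ribosome |

Even a low value could overstate chain binding, and correcting it upward for washing losses would compound the error.

The remedy differs, because this wash probably creates sites as well as clearing them. Human ribosomes can lose their 40S subunit under these conditions, and the residual Hsp70, about 0.2 per ribosome, appears to bind exposed eL24. For rabbit complexes this is only a suspicion, which you should test:

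- Compare small-subunit abundance with the large-subunit mean.
- Purify several chain lengths identically, spanning unfolded and folded states.
- Remove arginine, crosslink with 1 mM DSBU for one hour at 25 °C, and confirm that the chain yields links.

Accept length-dependent occupancy with direct chain contacts as support for engagement. Report constant occupancy with only ribosomal contacts as probable background.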